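A biochemist running a pull-down naturally assumes that cold and protease inhibitors preserve the proteins. Yet a shortened protein can disappear during hours on beads while its full-length version survives, making the deleted region seem necessary for binding. The proteasome, a protein-destroying machine that ordinary inhibitors block poorly, is possibly responsible.

Concentrated oxygen-bound haemoglobin can likewise change during a cold overnight buffer exchange. Without a reducing agent, it may stop binding a real partner, probably because it generates oxidants that damage its surface. Its visible spectrum can still look normal.

In both cases, a precaution is trusted to hold the sample still, but some reaction escapes it.

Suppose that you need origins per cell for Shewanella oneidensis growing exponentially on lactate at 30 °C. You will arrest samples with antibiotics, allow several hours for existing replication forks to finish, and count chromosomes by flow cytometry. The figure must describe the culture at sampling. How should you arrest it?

This sample also spends hours with only some of its activities blocked. Whatever escapes the block will turn the starting state into a later one. Here the drug takes the place of the cold, and the escaping reaction would be initiation. Each late firing adds a chromosome, inflating the count.

In E. coli, chloramphenicol stops translation almost immediately, yet can permit initiation for longer than rifampicin does, probably because continuing transcription helps origins fire. Counts can be roughly a quarter higher, even with clean peaks. Findings vary between labs, and in Shewanella this is only a suspicion. Unlike a binding incubation, the wait cannot be cut short, because forks must finish.

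1. Add rifampicin and the division blocker cephalexin together. Start from the E. coli doses, 300 and 36 µg/ml, and confirm that they work in your strain.
2. Sample until the histogram stops changing, initially allowing four hours.
3. Give half of one culture chloramphenicol (200 µg/ml) in place of rifampicin, and look for a shift into higher peaks.
4. Report any chloramphenicol count as an upper bound.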